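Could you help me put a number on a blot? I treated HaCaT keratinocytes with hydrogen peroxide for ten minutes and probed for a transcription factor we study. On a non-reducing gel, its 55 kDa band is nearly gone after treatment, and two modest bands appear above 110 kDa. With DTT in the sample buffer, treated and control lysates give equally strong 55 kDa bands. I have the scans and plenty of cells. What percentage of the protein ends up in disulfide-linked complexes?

Blots like yours can arise in two ways. Disulfides can join the protein to partners and carry it up the gel, or a reversible modification can hide it from the antibody while it stays at 55 kDa. DTT undoes both, so your reduced samples cannot distinguish them. Most of your protein could still be monomer, even though the upper bands are real. Neither monomer loss nor band ratios within that lane will give a reliable percentage.

Separate first and reduce afterwards, using a diagonal gel.

1. Repeat the treatment, blocking free thiols with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Mix ladder into treated and control lysates to mark the diagonal. Run each slowly in duplicate non-reducing lanes, and blot one lane of each directly.
3. Excise the remaining lanes and incubate them in 500 mM DTT at 65 °C for 15 minutes. Titrate from this starting condition until recovery plateaus, since incomplete reduction can leave monomer hidden.
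4. Lay each strip across a second gel, overlay reducing buffer, run, and blot.
5. Measure D, the 55 kDa spot on the diagonal, and C, the summed spots at that height that came from larger species. Use unsaturated signals on a common scale.

The complex fraction is about C/(C + D). Subtract it from the fractional monomer loss on the direct blot to estimate hidden monomer, assuming the control was fully detectable monomer.

Confirm that reduced totals remain equal and that a known disulfide dimer, such as peroxiredoxin 1, drops below the diagonal. Compare reduced samples made with and without NEM, which can itself weaken antibody binding.

Report the percentage as semiquantitative, because large complexes may enter gels poorly. Masking is inferred from qualitative evidence on one protein, so look for it in yours: the sign is a strong diagonal spot where the direct blot was nearly blank.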